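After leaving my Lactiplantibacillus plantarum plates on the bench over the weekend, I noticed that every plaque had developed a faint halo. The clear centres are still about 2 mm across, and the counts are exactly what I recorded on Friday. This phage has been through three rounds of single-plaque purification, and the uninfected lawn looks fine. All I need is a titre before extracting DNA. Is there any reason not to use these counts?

No, your counts are fine to use. Halos around unchanged clear centres usually come from a phage enzyme, often a polysaccharide depolymerase, diffusing outwards and acting on the surrounding cells after the lawn has stopped growing. With a purified phage, stable counts and a healthy control lawn, nothing here suggests contamination.

Use plates with roughly 30 to 300 plaques, and divide the mean count by the volume plated in mL and by the dilution. For example, 150 plaques from 0.1 mL of a 10^-7 dilution gives 1.5 × 10^10 PFU/mL. A few millilitres at 10^9 PFU/mL or more is usually enough for DNA extraction, and you can concentrate a weaker lysate with PEG. Photograph the halos, as they are a good reason to look for a depolymerase in the genome.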